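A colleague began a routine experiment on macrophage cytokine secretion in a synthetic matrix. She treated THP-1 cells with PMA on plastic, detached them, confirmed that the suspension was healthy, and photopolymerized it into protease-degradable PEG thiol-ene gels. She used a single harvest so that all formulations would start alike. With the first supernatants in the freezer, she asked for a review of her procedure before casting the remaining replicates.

The most important change is to encapsulate monocytes and differentiate them in place. A uniform, healthy harvest does not guarantee living cells after casting, because THP-1 macrophages can fare badly under otherwise cytocompatible conditions. Radicals are the suspected cause, although detachment injury or unsuitable ligands may contribute. Without survival counts, her frozen samples will be hard to interpret.

She should prepare the next gels as follows.

1. Make precursor in PBS with 7 mM norbornene groups on eight-arm PEG, 5 mM degradable crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. Suspend untreated monocytes in it at 5 million cells/mL.
2. Cast thin 20–40 µL gels and illuminate them for two minutes at 365 nm and 10 mW/cm².
3. Culture each for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Omit PMA from some as controls.
4. Wash at least twice and supply PMA-free medium before stimulation. If baseline secretion is high, try longer washes or a rest period.
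5. Count live and dead cells in confocal stacks on days 1, 3, and 7.
6. Pool about four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten minutes. Spin at 150 × g for five minutes.
7. Stain surface CD11b, then fix, permeabilize, and stain CD68. By flow cytometry, the cells should resemble macrophages differentiated on plastic more than the untreated controls.
8. Repeat both checks in every formulation and report cytokines per viable cell.

This advice rests on one cell line in one soft gel, and other laboratories have had mixed outcomes. She can check it by casting a few gels in each order and comparing viability, which she should certainly do if her design requires pre-differentiated cells.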